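Dear colleague,

Green cells crowd the atrial wall of certain mutant zebrafish carrying a pacemaker reporter. They look like extra pacemaker tissue, yet that tissue is missing. Many belong to the heart's outer covering, which switches on the same reporter.

Pain researchers meet something similar when they remove mouse microglia through the marker CX3CR1. Macrophages in sensory ganglia disappear too, and since these also promote pain, microglia can receive too much credit. Each time, a shared label merges two populations.

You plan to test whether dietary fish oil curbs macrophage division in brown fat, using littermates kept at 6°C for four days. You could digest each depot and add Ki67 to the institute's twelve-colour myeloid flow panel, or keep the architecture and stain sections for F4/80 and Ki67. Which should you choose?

Your sections would rely on F4/80 as those experiments rely on their labels. A diet acting on other marked cells could seem to restrain macrophages.

Choose flow. In cold brown fat, expanding monocyte-derived dendritic cells also carry F4/80, and transcripts suggest that dendritic cells, more than the accumulating macrophages, are the ones cycling. Make sure the panel excludes eosinophils and monocytes, defines macrophages by CD64 plus MerTK, and finds dendritic cells among the rest by CD11c and MHCII. Then compare diets within each population, first checking whether the control macrophages have appreciable division for the oil to curb.

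With best wishes for the work.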